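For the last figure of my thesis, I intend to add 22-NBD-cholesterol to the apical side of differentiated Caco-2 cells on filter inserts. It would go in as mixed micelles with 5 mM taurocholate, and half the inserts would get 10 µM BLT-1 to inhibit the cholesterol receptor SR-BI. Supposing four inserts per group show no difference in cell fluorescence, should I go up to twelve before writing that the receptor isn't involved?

Twelve would not support that sentence either. With these cells and micelles, NBD uptake is unaffected by BLT-1, even though uptake of the pyrene probe 21-methylpyrenyl-cholesterol drops by more than 50%. Changing the probe is what will reveal the effect.

Apply pyrene at 5 µM, with inhibitor or vehicle. Wash the inserts in buffer containing 2 mM taurocholate and extract the cells with 0.5% SDS. Read at 330 nm excitation and 400 nm emission, using a standard curve in lysate. The probe probably enters partly through SR-BI, but to name the receptor in your thesis, show that knockdown blunts the drug's effect.

Avoid describing NBD as passively absorbed without testing it, as labs have not all seen the same thing. Around 50–100 µM ezetimibe, which blocks the transporter NPC1L1, can suppress its uptake in Caco-2, and SR-BI deletion can do so in mouse macrophages. If you keep it as a control, try ezetimibe and knockdown on your own monolayers.

Use the first inserts for pyrene, and let its effect and variance set the final number.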